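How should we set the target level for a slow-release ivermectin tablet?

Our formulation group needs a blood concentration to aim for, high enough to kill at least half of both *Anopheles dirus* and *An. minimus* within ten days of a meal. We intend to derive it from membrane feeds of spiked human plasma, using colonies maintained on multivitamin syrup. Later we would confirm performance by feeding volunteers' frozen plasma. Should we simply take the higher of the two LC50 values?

Take the higher value, but measure it in fresh whole blood. *An. dirus* will set your target, and near its LC50 spiked plasma kills fewer of them than blood does. You would be asking the formulators for more drug exposure than your goal requires. For *An. minimus* the error reverses, with plasma killing more, so never transfer a correction between them. Normal feeding and healthy controls won't rule this out, as you get those with either meal.

Here is the order I would work in.

First, change the adult diet. Allow 5% multivitamin syrup plus 5% sucrose for only 48 hours after emergence, and use 10% sucrose afterward. Sucrose throughout is also fine if your controls survive well. Syrup right up to the fast can add around 70% to the *An. dirus* LC50, pushing your target higher again.

Second, secure a fresh blood supply. Blood that has been frozen attracts less than one *An. dirus* in five to feed, and next to no *An. minimus*.

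Third, dilute your DMSO stock into human AB-positive plasma in amber glass, and add one part to 99 parts blood. For instance, 30 µL of 1,000 nM solution plus 2,970 µL of blood makes a 10 nM meal. Feed a series with drug-free controls and fit day-ten mortality for each species.

Fourth, rethink the volunteer stage. The bias is known for spiked plasma, and may differ in samples from dosed people. If you must store samples, the first option to test is plasma frozen at collection, then made up with fresh, compatible red cells to a hematocrit of 0.45. Multiply the plasma concentration by 0.55 to get the meal concentration. For each species, share one cohort between that mixture and fresh blood at the same final level near the LC50, include drug-free groups, and score ten-day mortality in triplicate.

Base the target on the fresh-blood *An. dirus* LC50, and schedule fresh volunteer draws unless the mixture has been calibrated by then.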